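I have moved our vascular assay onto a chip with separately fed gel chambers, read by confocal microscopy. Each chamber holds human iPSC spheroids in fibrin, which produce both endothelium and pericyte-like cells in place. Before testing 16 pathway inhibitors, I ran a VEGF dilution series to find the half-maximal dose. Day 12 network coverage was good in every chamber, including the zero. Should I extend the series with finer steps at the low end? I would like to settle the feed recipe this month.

The telling detail is the good network at zero VEGF. Your mixed cultures probably make their own growth factors, so there may be no half-maximal dose to find. Added VEGF and FGF2 chiefly alter the route to a network, promoting outward sprouts where unsupplemented vessels start within the spheroids.

That matters for inhibitors. The Notch inhibitor DAPT can leave only rounded endothelial cells with supplements, yet allow thinner, shorter vessels of normal total area without them. BMP inhibition can hit the basal culture harder. Settle on two feeds, and put all 16 inhibitors through both.

1. Make a serum-free base of Advanced DMEM/F12 with GlutaMAX, 60 µg/mL ascorbic acid and 5 µg/mL aprotinin.
2. Load the equivalent of 10–30 small spheroids per 25 µL of gel. Give 6 µM CHIR99021 on days 0–2, then flush it out, because it blocks endothelial differentiation if left.
3. On days 2–12, supply each inhibitor in base alone and in base with 50 ng/mL VEGF and 20 ng/mL FGF2. Refresh every three days, checking that your reservoirs last that long.
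4. Give each chip both feeds, each with vehicle chambers. Pilot 20 µM DAPT as a feed-dependent control and continued CHIR99021 as an inhibitor in both.
5. Image near day 6 and on days 12–14. Record area, branch count and mean length from projections, estimating diameter as area/(count × mean length). Score sheets, rounded cells and missing endothelium separately.
6. Compare with vehicle in the same feed, using that feed's variability to set thresholds. Keep hits from either, and test the compound-by-feed interaction across independent differentiations.

Support for this comes from few compounds in one line and may not carry over to your chip. Before committing, verify that both feeds give networks and that supplements boost early sprouting. If basal networks prove unreliable, use the least supplementation that sustains them.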